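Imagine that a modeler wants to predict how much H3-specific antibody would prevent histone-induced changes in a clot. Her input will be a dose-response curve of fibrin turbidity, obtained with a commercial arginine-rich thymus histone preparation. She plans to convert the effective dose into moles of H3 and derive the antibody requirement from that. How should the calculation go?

A hasty calculation would overcount the antibody's targets and assume that blocking them abolishes the response. Expect a mixture: one such product, type VIII-S, shows mostly H4 and H2 variants and little H3 by tryptic LC-MS/MS.

With total concentration C in mg/L and H3 mass fraction f, the target concentration is fC/15.3 µM. The remaining (1 − f)C escapes the antibody and might still alter clots.

Measure f by calibrated gel or immunoblot, confirming components by LC-MS/MS. If the lot is mixed, label her curve in mg/L of mixed core histones and build the H3 prediction on a pure H3 curve.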